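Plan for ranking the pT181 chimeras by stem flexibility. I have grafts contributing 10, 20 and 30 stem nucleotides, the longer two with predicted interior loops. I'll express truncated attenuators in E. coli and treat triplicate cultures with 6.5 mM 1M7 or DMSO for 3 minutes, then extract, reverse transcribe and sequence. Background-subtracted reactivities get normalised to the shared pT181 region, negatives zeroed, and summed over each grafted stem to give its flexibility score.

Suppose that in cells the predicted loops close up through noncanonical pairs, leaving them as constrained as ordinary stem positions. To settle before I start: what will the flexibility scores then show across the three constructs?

The score is a sum, so it equals the number of grafted nucleotides multiplied by their mean reactivity. If the loops close and become as constrained as ordinary stem positions, that mean will be about the same in all three constructs. It will not be zero, because paired nucleotides still react weakly with 1M7. Zeroing negative values adds a further positive contribution, since upward noise is retained while downward noise is discarded.

Neither correction removes the dependence on length. DMSO subtraction removes reagent-independent signal, and normalising to the shared pT181 region puts the constructs on a common scale per nucleotide. With an illustrative mean of 0.1, the sums would be 1, 2 and 3. For the scores to come out equal, the longest graft would need one third the mean reactivity of the shortest. A reactive apical loop, if included, or fraying ends could add a shared offset and compress the ratios, but would be unlikely to erase the trend. Because the longer grafts are also those with predicted loops, this trend would look like the anticipated effect of flexibility.

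The scores will therefore rise with graft length, roughly 1:2:3, falsely ranking the 30-nucleotide graft as most flexible even though its loops are closed. The score should be changed to mean reactivity per stem nucleotide, preferably retaining negative values when averaging, and predicted loop positions should be compared directly with paired positions in the same construct. Under the stated supposition, the means would be similarly low and the loops would show no excess reactivity.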